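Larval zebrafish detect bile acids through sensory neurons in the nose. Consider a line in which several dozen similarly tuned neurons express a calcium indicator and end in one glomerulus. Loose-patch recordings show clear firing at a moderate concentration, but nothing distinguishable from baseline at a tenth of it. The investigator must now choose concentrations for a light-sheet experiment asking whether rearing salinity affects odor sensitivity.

Include the lower concentration. An extra spike disappears in one cell's spontaneous firing, but imaging sums dozens of axons on every trial, which can outweigh optical noise and outperform an average of several patched cells. With N independent axons, signal-to-noise improves by up to √N. Measure the glomerulus as one region, average repeats within each larva, and check that responses exceed vehicle and grow with concentration. Collect spike dose-response curves at each salinity before claiming altered sensitivity, because terminal calcium and firing can change independently.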